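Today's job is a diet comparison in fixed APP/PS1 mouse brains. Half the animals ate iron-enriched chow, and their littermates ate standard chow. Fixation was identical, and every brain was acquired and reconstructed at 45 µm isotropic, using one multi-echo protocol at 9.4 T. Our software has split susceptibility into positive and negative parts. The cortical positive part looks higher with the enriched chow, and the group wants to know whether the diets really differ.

Before I trust a paramagnetic increase, I should ask whether the imaging could have produced it. That can happen with DECOMPOSE-QSM when one group has larger voxels. In fixed amyloid mouse cortex, moving from 30 to 90 µm pushes the paramagnetic mean up and the diamagnetic magnitude down. The two do not fade together, so the coarser group can seem to have gained iron.

These brains, though, were all acquired and reconstructed at 45 µm. There is no difference in resolution to mistake for a diet effect, and I have no reason to crop k-space or reconstruct again.

I will do the ordinary analysis. I will draw the same cortical region in each brain, mask vessels and artifacts, and take one mean per animal for each component and for net susceptibility. Then I will estimate the diet difference with a confidence interval, accounting for litter. If the increase holds, I will report higher paramagnetic susceptibility at 45 µm. That component is not specific to iron, so staining would help identify its source.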